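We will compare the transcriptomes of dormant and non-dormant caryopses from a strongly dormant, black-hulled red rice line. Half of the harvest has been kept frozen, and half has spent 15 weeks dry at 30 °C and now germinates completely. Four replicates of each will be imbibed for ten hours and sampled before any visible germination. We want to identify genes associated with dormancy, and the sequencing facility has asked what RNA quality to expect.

We forecast an RNA Integrity Number (RIN) of 8 to 9 for dormant caryopses and 6 to 7 for afterripened ones. Warm storage can cost about two units despite complete germination, and early imbibition does not restore them. Because this estimate has narrow support, a side-by-side pilot extraction will check it. We will arrange acceptance near 6, since a cutoff of 7 could exclude every afterripened replicate, and prepare all libraries with one degradation-tolerant method. A consistent gap will be reported as a treatment effect confounded with dormancy. We will not simply regress it out, as that could remove real signal.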